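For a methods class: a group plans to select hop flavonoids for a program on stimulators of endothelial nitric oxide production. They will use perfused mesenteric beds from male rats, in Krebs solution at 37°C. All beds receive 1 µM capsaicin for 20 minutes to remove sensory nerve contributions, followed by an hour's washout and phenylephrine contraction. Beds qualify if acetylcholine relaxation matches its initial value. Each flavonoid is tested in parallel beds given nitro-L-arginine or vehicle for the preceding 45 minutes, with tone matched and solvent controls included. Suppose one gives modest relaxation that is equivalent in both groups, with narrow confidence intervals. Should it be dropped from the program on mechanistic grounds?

We start with what the comparison shows. Matched tone removes the distortion from stronger contraction after nitric oxide synthase blockade, solvent controls cover the vehicle, and narrow intervals make poor precision an unlikely explanation. Forty-five minutes is ample for nitro-L-arginine at a usual concentration. So we can accept that the relaxation in these beds does not require nitric oxide.

To get from there to saying that the flavonoid does not stimulate its production, we need any nitric oxide response to have been available and visible. In rat aorta that is reasonable, because nitric oxide carries most endothelial relaxation. In the mesenteric bed, endothelium-dependent hyperpolarization carries much of it and can compensate when the synthase is blocked. A modest response makes a simple ceiling effect unlikely, but does not exclude that compensation. For the same reason, a preserved acetylcholine response tells us that the endothelium works without establishing that its nitric oxide arm does.

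Then we have the capsaicin. Using it to remove sensory nerves assumes that its target, TRPV1, matters only on those nerves. As we recall it, TRPV1 has also been implicated in endothelial calcium entry and nitric oxide release, although that is disputed. If a flavonoid uses this route, pretreatment could desensitize it in both groups, leaving only a small relaxation by another mechanism. An hour's washout need not restore it, since lasting desensitization is the purpose of the treatment, and acetylcholine would miss the loss because it acts through muscarinic receptors. We do not know that hop flavonoids act this way, but no bed in the design could reveal it.

We should therefore not drop the compound on mechanistic grounds yet, because there is a credible risk of a false negative for the very property being selected. We would measure nitric oxide production directly in freshly isolated mesenteric endothelium never exposed to capsaicin, with and without nitro-L-arginine and alongside a known stimulator. If that control responds and the flavonoid does not, we can drop it.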